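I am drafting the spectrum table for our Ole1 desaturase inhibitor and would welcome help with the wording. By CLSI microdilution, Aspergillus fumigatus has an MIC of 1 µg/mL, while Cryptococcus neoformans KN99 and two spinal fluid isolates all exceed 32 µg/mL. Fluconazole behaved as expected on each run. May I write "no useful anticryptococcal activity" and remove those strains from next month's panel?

For now, write "inactive in ambient air." Inhibitors of this pathway can miss C. neoformans in air yet inhibit it at the 5% CO2 found in a host. Whether yours does needs checking.

Split each strain's inoculum between duplicate dilution plates with gas-permeable covers. Hold one set in air and the other in 5% CO2 for 72 hours, with both incubators at 35°C. Read each against its own well-grown controls and tabulate both MICs. Retain the strains if the CO2 values approach 1 µg/mL, and remove them if neither atmosphere reveals activity.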